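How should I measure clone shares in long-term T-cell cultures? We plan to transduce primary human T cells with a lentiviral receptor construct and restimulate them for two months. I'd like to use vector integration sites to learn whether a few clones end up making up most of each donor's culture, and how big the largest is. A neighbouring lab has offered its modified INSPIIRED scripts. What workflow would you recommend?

The usual route is to filter at 95% BLAT identity and count shear lengths, but that can understate the very clones you want. In transduced HL60 cells, the filter can almost wipe out an occasional dominant site, and shear lengths can show three quarters as about half. Treat both as risks to test in T cells.

Mix single-copy clone DNA into polyclonal T-cell DNA at 100%, 75%, 50%, 10%, 1% and 0%, using 250 or 500 ng. Compare the known shares with fractions from shear lengths, reads and linker unique molecular identifiers (UMIs).

For every donor, refilter at 95%, 80% and no cutoff, and investigate sites that surge. Also compare with the full IS-Seq package, including its libraries, at mapping-quality threshold 0, because loosening the filter doesn't reveal every missed site. In HL60, UMIs and reads size 50–75% clones much better, while still falling up to about ten points short.

Keep the borrowed defaults if your leading sites agree throughout. Otherwise, use IS-Seq and count large clones by UMIs, provided your mixtures support them.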